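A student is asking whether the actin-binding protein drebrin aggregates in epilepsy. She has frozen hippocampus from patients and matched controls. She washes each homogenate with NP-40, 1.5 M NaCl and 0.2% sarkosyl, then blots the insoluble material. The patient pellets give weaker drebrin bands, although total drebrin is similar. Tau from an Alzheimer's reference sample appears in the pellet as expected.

**Do the patients have fewer aggregates?**

That remains unresolved. These washes leave actin, probably carrying functional drebrin. Losing that pool could halve the signal even while scarce aggregates increase.

**Does recovering tau validate the assay?**

No. The pellet must both retain a known aggregate and lack detectable actin.

**What should she do next?**

She should extract sequentially with 0.5% Triton, 1.6 M sucrose, 1 M NaCl with DNase, and 0.5% sarkosyl, adjusting until both checks pass, then compare groups. Evidence for such reversals is thin, so she should blot both preparations together.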